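It seems safe, in a cell culture lab, to suppose that identical agar makes for a fair colony assay. However, a cancer line that grows well in serum-rich soft agar can form almost no colonies there after several days on reduced serum. Why the earlier shortage has this effect is unknown.

Identical water doesn't make killifish equivalent either. After weeks in the cold, those previously kept and tested warm withstand more heat and have lower metabolism than those tested cold first, possibly through slow acclimation or lasting hardening. Standardising a test does not reset the organisms entering it.

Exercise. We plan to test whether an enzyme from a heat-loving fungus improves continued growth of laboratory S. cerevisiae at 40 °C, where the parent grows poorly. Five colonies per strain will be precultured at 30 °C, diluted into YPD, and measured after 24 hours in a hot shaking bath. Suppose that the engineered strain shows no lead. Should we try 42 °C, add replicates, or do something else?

Solution. The reading closely follows a change of environment, so it may owe much to the environment just left. The preculture matches the serum shortage or the warm tank, and the first hot day matches the agar or the cold water.

These cases tell us where to look, but the direction is a fact about yeast: a true heat advantage can remain invisible through two daily passages. Reliance on enzymes and lipids made at 30 °C is a plausible, untested reason. Abandoning the enzyme now could mean losing a success.

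More replicates would only measure the same early period more precisely, and at 42 °C several enzymes probably fail together. Stay at 40 °C and keep the ten lineages going. Every 24 hours, measure each and dilute it to OD600 0.1 in 20 mL of fresh YPD. Complete about seven passages, judging stability from the plotted densities rather than from p values, and extend if necessary. Then apply a two-sided Welch's t-test to the lineage means from the last three passages.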